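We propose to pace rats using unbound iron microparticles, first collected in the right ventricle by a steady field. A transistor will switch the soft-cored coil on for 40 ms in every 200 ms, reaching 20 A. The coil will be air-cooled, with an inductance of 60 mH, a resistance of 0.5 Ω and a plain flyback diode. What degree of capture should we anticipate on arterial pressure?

Review. This actuator relaxes slowly compared with its cycle. When one pull lingers into the next, whatever is being pulled never comes free to make a new impact.

Your time constant is about 120 ms, so roughly 4–5 A will still flow when the next pulse begins. A steady baseline of that size nearly abolishes capture, probably by pinning the particles. I suspect that your decaying tail will too, making the method look ineffective while the command signal looks perfect.

Design for no field during most of each period, and accept the particle loss that follows. Replace the plain diode with a suitably rated clamp. Fall time is roughly inductance times current change divided by voltage, so 60 V should give an adequate 20 ms edge. Before using animals, confirm with a current probe that the coil reaches zero and stays there until the next pulse.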